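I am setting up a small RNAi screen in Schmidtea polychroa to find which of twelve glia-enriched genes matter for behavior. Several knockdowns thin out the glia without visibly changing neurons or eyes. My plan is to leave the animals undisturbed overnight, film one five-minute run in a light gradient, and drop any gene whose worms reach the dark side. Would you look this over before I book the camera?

That rule could discard your best candidates. Worms lacking glia may perform well after a quiet night and falter only after lengthy overstimulation, so rank genes by how much performance drops.

Keep your planned run as the baseline, with central starts and outside light blocked. Follow it with 20 minutes of orbital shaking at 50 to 100 rpm, under a direct LED 25 to 30 centimeters away. Include controls in every batch, with matching dishes, volumes and temperature. Stagger batches so that each returns straight to the gradient without resting in darkness.

Log every animal's position each minute, including those that never cross, with higher numbers toward the dark. For each gene, compute (knockdown after − knockdown before) − (control after − control before), allowing for repeated measures and batch. Follow up reliably negative values with speed, heading and glial staining.

The approach is only lightly tested, and your species needs its own pilot. Soften the challenge if spare controls deteriorate. Modest depletion may give weak hits, and a hit alone does not establish a glial cause.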